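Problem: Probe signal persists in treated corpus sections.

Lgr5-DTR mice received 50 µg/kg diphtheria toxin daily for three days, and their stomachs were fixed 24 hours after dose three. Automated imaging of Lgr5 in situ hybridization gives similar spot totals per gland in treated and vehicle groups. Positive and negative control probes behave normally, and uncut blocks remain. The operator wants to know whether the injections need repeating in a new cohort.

The telling detail is the three days between first dose and fixation, which give surviving cells time to respond. Losing chief cells raises stromal Rspo3, which probably induces the Wnt target Lgr5 in the remaining gland and isthmus. The probe detects these transcripts too, so abundant signal is compatible with almost complete ablation. Switching to Lgr5 qPCR will not help, since it can show no decrease whatever.

Remedy: Assess the chief cells in the existing blocks before dosing more mice.

1. Cut matched corpus regions from both groups, with glands sectioned vertically.
2. Perform immunofluorescence for gastric intrinsic factor (GIF), adding GSII lectin and Ki67.
3. Count GIF+ cells per gland. Log GIF+GSII+ cells separately, as they may be transitional or regenerating.
4. Compute depletion for every mouse as 1 − (GIF+ cells per gland ÷ vehicle mean).
5. Accept near-complete disappearance of basal GIF+ cells, provided vehicle glands keep theirs. There is no validated threshold, so set one from a pilot, starting around 80–90%.
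6. Verify by histology that chief cells are physically absent, since a living cell can lose a marker. Look for increased Ki67 in adjacent survivors.
7. If RNA is available, check that Gif has fallen and Rspo3 has risen.

Interpretation: If these findings agree, keep the cohort despite its Lgr5 signal. An intact GIF+ compartment is the result that should prompt a review of the injections. Continue harvesting at about 24 hours, because chief cell markers start returning by day three and may recover fully within a week.

Caution: The supporting evidence is thin, and not every laboratory sees this pattern. Compare Lgr5 signal with GIF staining at several time points in your own material, especially after any change of schedule.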